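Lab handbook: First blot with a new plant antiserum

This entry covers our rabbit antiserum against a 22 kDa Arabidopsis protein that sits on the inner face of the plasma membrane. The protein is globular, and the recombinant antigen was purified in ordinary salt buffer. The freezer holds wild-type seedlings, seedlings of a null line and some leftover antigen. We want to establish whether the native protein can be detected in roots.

Run the first blot with both unheated and boiled samples. Boiling in SDS can erase the signal of a membrane-associated protein, even a small one that purifies without detergent.

1. Grind and sonicate roots of both lines in ice-cold buffer with protease inhibitors, because unheated samples get no help from heat in breaking cells or stopping proteases.
2. Add reducing Laemmli buffer and then halve each extract, so that the halves start out identical.
3. Keep one half at room temperature for 10–15 minutes and give the other 5 minutes at 95 °C. This is the essential step, since a normal actin band cannot show that the target survived heating.
4. Promptly load equal amounts on one gel, with antigen treated both ways to check antibody recognition.
5. Look for a band that the null line lacks, because unheated proteins may run at unexpected sizes.
6. Adopt whichever treatment makes that band strongest, keeping boiling if they tie. Evidence for heat loss in such proteins is thin, so your own lanes must decide.

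If neither works, blot unboiled root membranes and spike antigen into unboiled extract to find the detection limit. Record a blank as "not detected."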